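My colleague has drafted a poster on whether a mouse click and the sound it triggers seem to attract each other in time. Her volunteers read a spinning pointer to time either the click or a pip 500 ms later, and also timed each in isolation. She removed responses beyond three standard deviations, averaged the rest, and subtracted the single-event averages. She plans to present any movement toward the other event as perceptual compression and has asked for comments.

These averages cannot support that interpretation. At 500 ms, answering about the wrong event just 2% of the time pulls each mean inward by about 0.02 × 500 = 10 ms. Trimming can miss such answers and discard real binding, so restore the deleted responses.

For every volunteer, use the baselines to fix both events' distributions relative to the click. Estimate by maximum likelihood the fraction of reports drawn from the other event's distribution. Compare this mixture with no-change and causal-inference models by AIC, treating gaps under about 2.5 as ties, and show how many volunteers favor each.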